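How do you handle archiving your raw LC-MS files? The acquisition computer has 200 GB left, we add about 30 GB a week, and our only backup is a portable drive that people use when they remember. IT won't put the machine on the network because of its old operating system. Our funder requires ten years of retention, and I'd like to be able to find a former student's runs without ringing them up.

I'd ask IT for a supported transfer computer with two network cards, one cabled privately to the instrument PC and the other connected to institutional storage, with no routing between them. You have under seven weeks of space, so copy everything to that storage this week using the portable drive.

1. Schedule a daily copy of completed runs while the instrument is idle. Robocopy works well, but avoid its mirror option, which propagates deletions.
2. Keep two copies in separate locations, one offline or protected from changes. Budget for 1.6 TB a year, or about 20 TB per copy over ten years with some growth.
3. Verify checksums before deleting local files, and keep only the last two or three months on the instrument.
4. Organise folders by year and project, with the date and operator in each batch name. Keep a shared index of samples, notebook references and archive paths, and check it before each student leaves.
5. Archive whole batches, including methods, sequences and results. Add mzML copies made with ProteoWizard's msconvert, since the vendor software may not last ten years.

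If IT refuses the link, give one named person a dedicated, virus-scanned drive and a weekly transfer slot. Either way, have someone find and open a colleague's old run twice a year, which tests both the backup and the index.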